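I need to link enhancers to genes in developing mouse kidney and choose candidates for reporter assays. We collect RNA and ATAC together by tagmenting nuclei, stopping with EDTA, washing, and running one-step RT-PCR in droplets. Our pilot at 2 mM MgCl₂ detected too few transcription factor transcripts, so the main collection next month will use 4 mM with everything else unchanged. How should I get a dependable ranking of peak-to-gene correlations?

Fix the droplet chemistry first, because background reads weaken those correlations. Your magnesium increase will probably reduce the fraction of reads in peaks, apparently through Tn5 and adapters that washing leaves behind.

Keep 4 mM, and premix unamplifiable decoy duplex (1 µM final) and a 3′-blocked complement of the Tn5 adapter (0.5 µM final). This rescue is unverified in kidney, so split one preparation and check, at equal depth, for peak enrichment near that of 2 mM and RNA yield matching unsupplemented 4 mM. Then collect your samples and rank nearby peaks by correlation with expression.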